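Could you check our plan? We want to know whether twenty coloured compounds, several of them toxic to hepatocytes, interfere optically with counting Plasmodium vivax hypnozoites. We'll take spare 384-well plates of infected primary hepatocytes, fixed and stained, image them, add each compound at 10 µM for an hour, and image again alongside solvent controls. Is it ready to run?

Reply: Toxic compounds in a cell-based readout make me ask whether they could disable something the cells must do to produce the result. In yeast, DTT probably obstructs the tag cleavage used to report organelle recycling, making recycling seem weaker.

In live hepatocytes, toxic doses often leave damaged hypnozoites countable, possibly by stopping host clearance, so an active compound can be missed at 10 µM. That requires living cells during exposure. Yours are already fixed, and have no clearance left to disrupt.

Go ahead at the single dose. Keep the same fields, exposure and segmentation settings for both rounds, compare each well with itself, and flag compounds that shift the count more than solvent does.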